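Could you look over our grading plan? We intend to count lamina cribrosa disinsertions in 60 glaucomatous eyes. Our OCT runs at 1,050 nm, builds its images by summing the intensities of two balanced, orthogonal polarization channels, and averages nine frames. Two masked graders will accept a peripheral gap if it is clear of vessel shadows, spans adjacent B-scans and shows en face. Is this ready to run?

Yes, and here is what I checked. Your confirmations all come from one acquisition, and such checks can agree on an error if something misleads the detector they share.

In conventional OCT, something does. The detector registers only the polarization matching its reference beam, so birefringent sclera can make intact tissue look dark. The resulting band imitates disinsertion on successive B-scans and en face alike.

That requires part of the returning light to go unrecorded because of its polarization. In your instrument, whatever leaves one channel enters the other, and the summed intensity is unchanged. Your images are already polarization-independent, so they are the very ones to which a doubtful gap would be referred. Keep your shadow exclusion, grade as planned, and report qualifying gaps as disinsertions.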